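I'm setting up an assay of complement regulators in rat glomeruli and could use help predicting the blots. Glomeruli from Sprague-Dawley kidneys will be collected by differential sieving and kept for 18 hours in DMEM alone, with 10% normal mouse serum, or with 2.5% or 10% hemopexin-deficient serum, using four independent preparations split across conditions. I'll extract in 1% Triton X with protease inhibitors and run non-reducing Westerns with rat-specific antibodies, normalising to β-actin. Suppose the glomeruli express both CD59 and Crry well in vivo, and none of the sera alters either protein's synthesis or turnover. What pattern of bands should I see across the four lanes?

Your extraction and blotting scheme works most simply for washed cells and readily soluble proteins, so it is worth checking how sieved glomeruli and these two targets differ from that case.

Sieving could conceivably strip CD59, which is held only by a GPI anchor. However, shear does not selectively break that anchor or pull it out of a membrane, and you aren't using an enzymatic digestion. Some cells will be damaged, but most membrane stays with the tuft. Because each preparation is split after sieving, any loss is also shared by all four conditions. It would have to be nearly complete to change the pattern, which is unlikely.

Triton extraction relies on membrane proteins dissolving. Crry is a transmembrane protein and should extract well, but CD59 partly resides in domains that resist cold Triton, so some may be discarded with the pellet. That could weaken its band, but a well-expressed protein should remain detectable, and the loss should be similar across lanes. If it is faint, check the pellet or add octyl glucoside.

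Glomeruli can also carry over mouse serum. Rat-specific primaries should ignore the mouse regulators, although an anti-mouse secondary could detect residual IgG in the three serum lanes. Under non-reducing conditions, that runs at about 150 kDa, well clear of both targets, and washing will reduce it.

You should therefore see both proteins in all four lanes, with CD59 as a somewhat diffuse band at roughly 18–22 kDa and Crry at roughly 55–75 kDa, possibly as a doublet. Relative to β-actin at 42 kDa, each should be about equally strong in DMEM alone, normal serum and both concentrations of hemopexin-deficient serum, with no dose trend. The strength of CD59 compared with Crry won't tell you their relative abundance, because the antibodies and extraction efficiencies differ.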